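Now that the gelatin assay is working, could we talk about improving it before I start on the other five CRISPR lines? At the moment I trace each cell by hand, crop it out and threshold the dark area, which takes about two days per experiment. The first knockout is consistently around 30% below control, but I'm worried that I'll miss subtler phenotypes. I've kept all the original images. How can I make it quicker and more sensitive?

I'd automate the analysis in CellProfiler or Fiji and spend the time saved on more independent experiments, which usually improves sensitivity most. Your hand-scored images are an ideal validation set.

Correct uneven illumination, identify nuclei, and grow cell outlines from them using the actin channel. Cellpose is better if cells touch or you have no nuclear stain. Divide the gelatin image by its local intact background, then apply one threshold, starting around 20 to 30% below background, with a minimum spot size that keeps small real holes. Tune it so cell-free or GM6001-treated coverslips score almost zero, since gaps between untreated cells may be truly degraded. Avoid automatic thresholding of each image, which invents holes in intact gelatin. Check that the pipeline recovers your 30% reduction, then lock the settings and inspect overlays from every run.

Choose degraded area beneath each cell as your primary readout, keeping the zeros. Also export cell area, percentage degrading and integrated fluorescence loss, which captures hole depth. Cropping misses degradation by released proteases, which in some lines changes more, so check your uncropped originals. If cultures are sparse and spots outside cells exceed the cell-free coverslip, report them separately per unit of cell-free area, at matched density and time. They may also be footprints, so track live cells on the same gelatin and test conditioned medium before claiming secretion. If cells move off their holes or are crowded, total degraded area per field divided by nuclei needs no outlines at all, but can dilute a change in either source.

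For new experiments, acquire preset positions with autofocus, aiming for at least 200 cells per line across two or three coverslips. Try 20x or 40x if your holes remain resolved. A short time course will show where controls are still rising, since saturation hides differences. Run all lines alongside the control on the same coating batch, with filenames blinded.

Analyse log-transformed experiment means with experiment as a blocking factor and Dunnett's comparison to control. Use your existing variation between experiments for a power calculation; a 15% effect needs roughly four to five times as many repeats as a 30% one. Clonal variation can easily be that large, so confirm subtle hits with a second guide or rescue.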